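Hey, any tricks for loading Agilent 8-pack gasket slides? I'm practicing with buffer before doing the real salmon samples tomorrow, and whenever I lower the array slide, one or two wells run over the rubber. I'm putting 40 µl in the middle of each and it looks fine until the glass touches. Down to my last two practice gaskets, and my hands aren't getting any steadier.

Most likely the slide is landing at a tilt and pushing liquid over the rubber. Your 40 µl is right for 8-pack expression arrays. Seat the gasket in the chamber base on a level bench, rest both wrists, and hold the array slide by its edges, "Agilent" side down. Get it parallel a few millimeters above the drops, then lower it in one smooth movement using the chamber posts as guides. Don't hinge it like a coverslip.

The next suspect is movement after contact. Once it touches, let go without pressing, lifting or nudging, then add the cover and hand-tighten the clamp promptly. Also keep each drop clear of the rubber, and stop at the pipette's first stop to avoid bubbles.

Add food coloring to your practice buffer to see what happens. Spills along one side suggest tilt, while a well that leaks after a clean landing suggests a damaged or dusty seal. You can rinse, dry and reuse those two gaskets for practice with a plain glass slide. Use 1x hybridization buffer if you can, since its detergent changes how the drops spread.

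Tomorrow, use fresh gaskets and no dye. If a well spills, clamp anyway and note it and its neighbors for QC, since reopening risks all eight. If practice still goes badly, ask a colleague to lower the slide.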